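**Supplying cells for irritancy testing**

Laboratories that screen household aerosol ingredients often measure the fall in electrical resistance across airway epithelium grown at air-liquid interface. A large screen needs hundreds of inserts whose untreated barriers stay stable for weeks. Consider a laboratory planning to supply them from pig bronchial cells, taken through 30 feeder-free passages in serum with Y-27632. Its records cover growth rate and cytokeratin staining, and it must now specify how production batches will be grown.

Specify 2% O₂ from isolation through expansion, followed by ambient oxygen and continued Y-27632 for differentiation. Batches expanded in room air pass the same routine checks, but at this age their layers nearly always detach within about a fortnight, which could be mistaken for irritancy. Changing oxygen at the insert stage cannot save them. Because support for this practice comes from a single laboratory, qualify each donor at the production passage. Follow untreated inserts for at least three weeks, calculating resistance as (sample ohms − blank ohms) × membrane area.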